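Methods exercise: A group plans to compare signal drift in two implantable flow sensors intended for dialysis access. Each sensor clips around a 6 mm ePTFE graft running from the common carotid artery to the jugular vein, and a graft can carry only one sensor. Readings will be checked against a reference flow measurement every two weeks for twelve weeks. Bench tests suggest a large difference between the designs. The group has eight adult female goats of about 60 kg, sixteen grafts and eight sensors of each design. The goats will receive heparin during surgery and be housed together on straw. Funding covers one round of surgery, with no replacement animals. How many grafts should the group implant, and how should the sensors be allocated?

Eight goats, sixteen grafts and eight sensors of each design invite a bilateral layout, with both designs in every animal. That would remove variation between goats and double the number of sensors. It depends, though, on each goat tolerating two shunts for twelve weeks.

A 6 mm graft between carotid and jugular offers little resistance and might carry one to two liters a minute. A 60 kg goat's resting cardiac output is roughly five or six liters a minute. One shunt is already a substantial load, and two could demand an extra half or more of normal output, creating a real risk of heart failure.

The head is also vulnerable. Goats supply the brain largely through the carotids, with little direct vertebral contribution. Bilateral shunts would divert blood from both carotids while raising pressure in both jugulars, leaving no undisturbed side to compensate. I cannot say that ischemia or swelling would follow, but any such failure could affect several animals, and none can be replaced.

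The other concerns weigh less. Surgical heparin will not prevent late thrombosis, but a second graft is poor insurance if it endangers the animal. Group housing on straw is appropriate for goats and should pose little threat to buried sensors. Losing the pairing costs precision, yet each sensor is compared with its own reference flow, which removes much of the variation between animals. Repeated readings sharpen each drift estimate, and the expected difference is large, so four animals per design have a reasonable prospect of showing it.

The group should implant eight grafts, one per goat, randomly assigning four goats to each design and leaving the opposite vessels untouched. Drift slopes should be compared with the goat as the unit. My two precautions are postoperative antiplatelet treatment and daily checks of graft patency. I am fairly confident this is the better design, though it could miss a modest difference.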